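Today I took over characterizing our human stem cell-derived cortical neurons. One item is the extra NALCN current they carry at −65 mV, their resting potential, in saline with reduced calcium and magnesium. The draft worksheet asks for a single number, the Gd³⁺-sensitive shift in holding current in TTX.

I should record that Gd³⁺-sensitive shift from −100 to −50 mV and enter 0.65 times its −100 mV value, scaling by driving force from a 0 mV reversal. Near rest, low divalents can recruit an outward current that Gd³⁺ also blocks, hiding NALCN. Our cells may lack it, so I'll check for reversal well below zero and confirm that shift divided by voltage plateaus near −100 mV. I'll list the direct reading too. The scaled number stays approximate, and the truth could be larger if hyperpolarization reduces NALCN conductance, as it can in cell lines.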